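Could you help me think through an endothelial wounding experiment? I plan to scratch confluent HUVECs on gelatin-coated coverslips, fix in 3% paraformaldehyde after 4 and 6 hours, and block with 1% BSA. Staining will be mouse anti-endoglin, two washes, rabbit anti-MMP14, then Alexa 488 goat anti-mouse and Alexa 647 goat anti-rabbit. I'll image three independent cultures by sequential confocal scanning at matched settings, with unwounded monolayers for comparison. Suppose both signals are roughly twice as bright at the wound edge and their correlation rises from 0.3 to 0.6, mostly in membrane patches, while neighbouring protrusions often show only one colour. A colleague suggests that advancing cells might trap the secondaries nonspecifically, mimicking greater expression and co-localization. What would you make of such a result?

The signal begins with protein fixed in place. Without detergent, antibodies mainly reach the surface, leaving most internal pools uncounted. Unbound primaries wash away, and each secondary then binds its primary, washes out or sticks elsewhere.

Trapping would have to contribute about as much as the entire monolayer signal to double the brightness. Fixed cells cannot actively ingest antibody, and BSA limits sticking. Torn cells could retain some, but two similar goat IgGs should lodge together, so single-colour protrusions beside double-labelled patches argue against general trapping. A secondary-only wounded coverslip would confirm this cheaply.

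At detection, sequential scanning of well-separated dyes leaves little bleed-through. Folded membrane could brighten both channels and raise their correlation, but ruffling alone should also brighten both in neighbouring protrusions. It may contribute to the size of the change without readily explaining its selectivity.

The likeliest reading is real enrichment of accessible endoglin and MMP14 at the wound edge, with increased co-localization in particular membrane patches and separate distributions elsewhere. The colleague's explanation is unlikely. The twofold figure describes local staining, which may reflect redistribution or synthesis, and the overlap shows shared territory at confocal resolution without establishing binding.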